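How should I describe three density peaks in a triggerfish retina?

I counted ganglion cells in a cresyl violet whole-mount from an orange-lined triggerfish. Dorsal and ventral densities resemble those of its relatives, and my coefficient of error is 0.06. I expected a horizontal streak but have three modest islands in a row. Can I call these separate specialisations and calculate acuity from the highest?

Best answer: Suspect your preparation first. Thick vitreous can cling hardest along the central meridian and weaken staining, breaking up a streak and leaving its peak two to three times too low. Normal peripheral counts and good precision cannot exclude this. The link to undercounting is inferred, so check your slide by comparing the gaps with the periphery. If they are faint, treat them as missing data and prepare another retina, clearing the vitreous without scraping the cells. Report separate peaks and their acuity only if they recur in clean, evenly stained mounts.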